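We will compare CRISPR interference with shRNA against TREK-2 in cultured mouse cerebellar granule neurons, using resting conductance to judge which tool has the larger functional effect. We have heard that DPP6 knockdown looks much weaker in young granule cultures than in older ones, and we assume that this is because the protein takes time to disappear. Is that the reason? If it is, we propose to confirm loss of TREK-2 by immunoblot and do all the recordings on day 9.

Rationale. DPP6 knockdown does change resting conductance much more at about two weeks in vitro than at 8–10 days. The reason is less secure than the effect. Slow protein loss may play a part, but the more plausible account is that young neurons are electrically immature, since their properties are still changing at 8–10 days and settle at around two weeks. A clean day 9 immunoblot would therefore not show that the electrical effect had reached its later size. Nor would age-matched controls. Whether either TREK-2 reagent follows the DPP6 pattern is something our pilot must tell us.

Pilot. We will divide one preparation into sister cultures for four groups: CRISPR interference, non-targeting guide, shRNA and scrambled hairpin. All will be transduced on the same day. We will record about ten cells per group at days 8–10 and about ten more at days 14–18, with identical solutions and voltage steps.

Analysis. First, for each tool at each age, we will calculate the gap as mean control conductance minus mean knockdown conductance, with a confidence interval. Second, we will subtract the early gap from the late gap to see whether the effect grows. Third, we will compare each control group with itself across the two ages. We will judge these comparisons by their sizes and intervals, and will not treat a non-significant difference as evidence of similarity. Immunoblots will document depletion but will not set the recording day.

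Decision rule. Both tools will be compared at one age, in independent preparations, each against its own control. We will use day 9 only if both gaps and both control groups are similar at the two ages. If either gap grows or either control drifts, we will begin the main comparison at days 14–18.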